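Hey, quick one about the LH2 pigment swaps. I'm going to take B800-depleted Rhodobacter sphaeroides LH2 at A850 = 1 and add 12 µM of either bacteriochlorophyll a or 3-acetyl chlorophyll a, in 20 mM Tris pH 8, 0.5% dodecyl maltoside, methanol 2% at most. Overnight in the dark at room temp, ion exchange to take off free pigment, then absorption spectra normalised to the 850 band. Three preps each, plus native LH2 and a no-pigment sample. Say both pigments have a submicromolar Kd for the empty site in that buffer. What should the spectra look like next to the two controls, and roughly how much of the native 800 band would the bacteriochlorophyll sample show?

The pigments move from detergent micelles into the empty B800 pockets, while B850 stays intact as your reference. An A850 of 1 means roughly 3–4 µM sites, so 12 µM pigment leaves at least 8 µM free. With a submicromolar Kd, that gives about 90% occupancy or better for both.

Delivery from micelles would only limit loading if it took many hours. Micelles exchange their contents much faster than that, and these pockets are accessible from the detergent, so I'd expect filling within minutes to a few hours. Overnight is ample.

Native LH2 will show the usual 800 and 850 nm bands, and the no-pigment sample will show 850 with only a weak shoulder near 800. The 3-acetyl chlorophyll sample will resemble the depleted control at 800 but gain a clear band around 690–700 nm, plus Soret absorption near 440–450 nm. The bacteriochlorophyll sample should nearly overlay native LH2, with roughly 90–100% of its 800 band restored.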